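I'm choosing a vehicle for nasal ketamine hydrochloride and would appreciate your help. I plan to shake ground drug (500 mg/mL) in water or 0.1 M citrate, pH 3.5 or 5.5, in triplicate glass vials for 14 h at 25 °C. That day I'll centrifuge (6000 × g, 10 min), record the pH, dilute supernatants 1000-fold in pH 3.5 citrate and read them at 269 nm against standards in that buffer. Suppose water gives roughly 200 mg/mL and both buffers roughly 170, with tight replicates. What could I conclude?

Most of the drug stays solid, and 14 hours should saturate the liquid with this ground, soluble salt. Dissolved ketamine could reprecipitate as free base at pH 5.5, but only about 1% is unprotonated there, and that cannot explain an equal drop at pH 3.5.

Chloride from adjusting the buffers with HCl could also keep drug in the pellet. Lowering solubility from 0.73 to 0.62 M would take roughly 0.2 M extra chloride. Titrating trisodium citrate could supply that at pH 3.5, but much less at 5.5, so it is unlikely to explain both results.

After centrifugation, stray crystals would dissolve on dilution and inflate the reading, but a reproducible 30 mg/mL carryover confined to water is implausible. The diluted drug, at 170–200 µg/mL, remains dissolved and protonated in the same medium as the standards, so the readings are comparable.

The supported conclusion is that these citrate vehicles dissolve about 15% less ketamine, expressed as hydrochloride, than water at 25 °C. There is no evident pH effect across the final pH values recorded, although the cause of the decrease remains unidentified. Water is best for loading, with a ceiling near 20 mg per 100 µL spray against 17 mg, and a practical formulation should sit below saturation.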